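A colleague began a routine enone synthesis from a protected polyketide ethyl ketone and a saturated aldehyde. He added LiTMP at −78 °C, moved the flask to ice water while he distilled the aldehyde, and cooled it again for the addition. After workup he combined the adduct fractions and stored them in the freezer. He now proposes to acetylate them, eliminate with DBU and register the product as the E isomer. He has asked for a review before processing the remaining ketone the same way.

Aldol adducts of this kind do not necessarily converge on one alkene, and the conditions that formed their enolate can decide the final E/Z ratio. The ice bath is therefore the weak point. Once enolization goes above −30 °C, a sensible expectation is about 3:1 E/Z, even when the aldehyde is added cold. Altered enolate geometry or aggregation may be responsible, by changing the diastereomer mixture, but this has not been demonstrated.

He can finish the stored batch, allowing for a separation and the loss of about a quarter as Z. He should not rely on additional DBU to recover it. The remaining ketone should be handled as follows.

1. Have the aldehyde ready first. Check the ketone for remote acetates or carbonates, which risk degradation and are better replaced with silyl ethers.
2. Add LiTMP (2 equivalents) dropwise to a roughly 0.05 M THF solution at −78 °C. After 30 minutes, hold for 20 minutes at an internal −50 °C, going no warmer.
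3. Bring it back to −78 °C, introduce the aldehyde (1.5 equivalents) and leave for 2 hours. Quench with aqueous bicarbonate and collect the adducts together by chromatography.
4. Form the acetates with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C. After 30 minutes, quench with pH 7 buffer and purify.
5. Leave them overnight with DBU (35 equivalents) in THF at room temperature, and work up with the same buffer.
6. Record the crude NMR spectrum, since chromatography can distort the ratio. Compare the β-vinyl integrals, looking for E downfield near δ 6.6. Purify and confirm the assignment by an NOE from the α-methyl to the γ-protons. A reasonable overall yield is 60–65%.

This guidance comes from a narrow range of ketones and may not extend to simpler ones or other bases. He can test it by finishing a small cold run alongside a sample of his frozen material and comparing the enones.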